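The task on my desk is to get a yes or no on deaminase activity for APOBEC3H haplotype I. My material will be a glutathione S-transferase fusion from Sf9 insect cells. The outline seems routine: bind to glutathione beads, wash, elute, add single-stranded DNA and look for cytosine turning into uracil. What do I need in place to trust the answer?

I need to stop at the wash. This particular fusion from Sf9 cells works on the beads and gives no detectable activity after elution, so my outline would hand me a false no. I also can't park the beads in the refrigerator, where their activity declines.

I'll incubate fresh beads for two hours with 100 nM fluorescent DNA bearing a lone cytosine after a thymine. Uracil DNA glycosylase followed by mild alkali will turn edited strands into shorter fragments on a denaturing gel. Beads with the inactive E56A mutant will tell me about contaminants, and DNA already containing uracil will test my detection.

Could I ever use the eluate? It might just be too dilute or in an inhibitory buffer, though I'm guessing. To find out, I'd elute half of a fresh batch, match enzyme amounts on a stained gel, improving recovery if necessary, and assay both halves together in one buffer. An eluate that worked would be usable under those conditions. For my yes or no, I'll use fresh beads.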